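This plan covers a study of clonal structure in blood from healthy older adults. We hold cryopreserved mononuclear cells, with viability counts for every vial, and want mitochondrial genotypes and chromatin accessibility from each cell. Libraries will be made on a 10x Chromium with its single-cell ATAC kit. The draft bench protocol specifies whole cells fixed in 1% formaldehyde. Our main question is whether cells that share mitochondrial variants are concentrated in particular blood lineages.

The natural first choice is the established formaldehyde protocol, and we will follow it. Formaldehyde becomes a problem when that protocol is moved to DNBelab C4, where mitochondrial recovery is poor, possibly because crosslinks impede amplification in the droplets. Cold methanol is the remedy there. Our libraries will be made on Chromium, the platform for which the formaldehyde procedure was developed, so that concern gives us no reason to switch.

1. We will thaw and wash the cells, fix them in 1% formaldehyde for 10 minutes at room temperature, quench with glycine at 0.125 M, and wash twice in PBS.
2. We will permeabilize them on ice in the protocol's 0.1% NP-40 buffer, excluding Tween-20 and digitonin to retain mitochondrial DNA. After washing and counting, we will tagment and load them according to the kit instructions.
3. We will begin with a small run that includes a human–mouse mixture to measure leakage and standard nuclei to check peak profiles and transcription start site enrichment.
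4. We will align reads to a reference in which nuclear copies of mitochondrial DNA are masked, then remove duplicates.
5. We will set mapped read pairs per cell to target depth × 16,569 / (mitochondrial fraction × usable bases per pair × nonduplicate fraction), using values from the small run. We will confirm that this also supplies several thousand unique nuclear fragments per cell.
6. We will assign cell types from accessibility, call variants supported by both strands, and group cells by shared variants. Very rare calls will remain provisional until a sensitive second assay supports them.
7. We will compare each group's lineage composition with that obtained by shuffling lineage labels among cells of similar coverage within the same donor, correcting for the number of groups tested.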